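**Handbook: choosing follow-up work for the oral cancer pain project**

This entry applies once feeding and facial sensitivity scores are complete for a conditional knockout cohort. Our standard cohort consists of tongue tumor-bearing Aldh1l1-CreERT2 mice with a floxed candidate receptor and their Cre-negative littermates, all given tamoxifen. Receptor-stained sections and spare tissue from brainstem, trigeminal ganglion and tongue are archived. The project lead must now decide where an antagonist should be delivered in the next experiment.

Most people would first choose central delivery, reasoning that an astrocyte driver implies a central mechanism. However, Aldh1l1 also occurs in tongue Schwann cells, and this line can deplete a floxed protein in nerves there. Central dosing could miss the relevant cells.

1. Stain archived tongue for Aldh1l1, S100 and the receptor. If Schwann cells normally make the receptor, expect less in Cre-positive nerves.
2. Measure that decrease, since the evidence behind it covers only one protein. Outline glia with S100 so that depleted bundles are included, subtract background, and compare per-mouse averages between genotypes.
3. Take partial loss seriously, because axonal, vascular and long-lived protein remains after glial deletion.
4. If intensity is unchanged, confirm brain induction and assay nerve recombination, because staining can conceal deletion.
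5. Keep astrocytes, ganglionic glia and Schwann cells as candidates, and consider liver, because the driver can act at several sites at once.
6. Plan both local tongue and central delivery, or use a second driver before choosing. This knockout alone cannot locate the effect.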